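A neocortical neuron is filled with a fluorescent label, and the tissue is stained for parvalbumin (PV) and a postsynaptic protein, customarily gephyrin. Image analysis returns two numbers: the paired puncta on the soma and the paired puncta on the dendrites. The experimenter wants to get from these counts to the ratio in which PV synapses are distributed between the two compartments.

A synapse enters the count only if its marker is detectable, and for gephyrin that probability depends on the compartment.

Let S and D be the true somatic and dendritic numbers, and s and d the fractions missed. Apart from chance pairings, the counts are S(1 − s) and D(1 − d). Hence:

observed ratio = (S/D) × (1 − s)/(1 − d).

The losses cancel only when s equals d. With gephyrin, s is roughly 0.2 to 0.33 and d about 0.1, so the ratio falls some 10–25% short. These values are thinly supported and cannot serve as corrections.

Two requirements follow. First, remove the dependence on gephyrin by scoring contacting PV boutons whose VGAT or synapsin apposes GABA-A receptor α1 on the filled cell.

Second, since α1 may have losses too, measure s and d for the new rule against independently identified synapses, ideally from electron microscopy. Estimate chance pairings F by displacing the receptor channel. For raw counts N, inversion gives:

S/D = [(N_soma − F_soma)/(1 − s)] / [(N_dendrite − F_dendrite)/(1 − d)].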